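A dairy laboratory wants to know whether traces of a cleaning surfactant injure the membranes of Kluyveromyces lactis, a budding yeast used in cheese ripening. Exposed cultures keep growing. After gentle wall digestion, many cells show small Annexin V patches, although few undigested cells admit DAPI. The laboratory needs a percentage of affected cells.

This yeast buds, and bud scars can expose phosphatidylserine without injury. Evidence for that is limited, so check unexposed K. lactis. If observed patches = scar patches + wound patches, isolating wounds requires a second label. Calcofluor white shows scars as chitin rings and wounds as chitin spots, so discard only patches on rings. Thus, affected percentage = 100 × (cells with a patch outside rings) / (cells scored), compared against controls.

Likewise, dye entry depends on how long holes stay open. Calcium-dependent resealing appears fast enough to hide most, so repeat DAPI staining with 20 mM EGTA, including an EGTA-only control.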